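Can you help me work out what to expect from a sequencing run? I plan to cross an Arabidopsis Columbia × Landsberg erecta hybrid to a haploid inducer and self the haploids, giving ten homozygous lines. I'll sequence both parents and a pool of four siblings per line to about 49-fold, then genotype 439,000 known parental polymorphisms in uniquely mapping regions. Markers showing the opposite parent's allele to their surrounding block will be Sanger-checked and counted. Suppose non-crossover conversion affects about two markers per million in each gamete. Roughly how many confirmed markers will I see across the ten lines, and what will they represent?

Each haploid carries the genome of a single gamete from the hybrid, and selfing makes that genome homozygous. The four siblings in a pool are therefore essentially identical, so you are sampling ten gametes. A converted marker will appear in nearly all the reads from its line, which is easy to call at 49-fold coverage.

At two conversions per million markers, 439,000 markers give about 0.88 converted markers per gamete. Ten lines provide 4.39 million marker observations, for an expectation of 8.8.

Could new mutations, perhaps more frequent during the haploid generation, add to that count? To pass as a conversion, a mutation must hit one of your known markers and change it to exactly the other parent's allele. The usual Arabidopsis substitution rate is roughly 7 × 10⁻⁹ per site per generation. Across 4.39 million sites, with about one substitution in three giving the right base, that is roughly 0.01 false conversions per generation in the whole experiment. The rate would have to rise about a hundredfold to contribute even one, and haploidy gives no reason to expect that. Mutations arising late in one sibling would also be diluted in the pool. This source is negligible.

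Restricting the analysis to uniquely mapping regions and checking by Sanger sequencing deals with most mapping and base-calling errors. The main uncertainty is then chance, since the count is small. Occasionally one conversion tract will cover neighbouring markers, so there may be slightly fewer events than markers. Conversions accompanying crossovers will usually merge into the block boundary and go uncounted.

Expect about nine confirmed markers, with roughly 4 to 15 being unsurprising and about four lines showing none. They will represent real meiotic non-crossover gene conversions, short stretches copied from the other parent's chromosome during meiosis in the hybrid.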